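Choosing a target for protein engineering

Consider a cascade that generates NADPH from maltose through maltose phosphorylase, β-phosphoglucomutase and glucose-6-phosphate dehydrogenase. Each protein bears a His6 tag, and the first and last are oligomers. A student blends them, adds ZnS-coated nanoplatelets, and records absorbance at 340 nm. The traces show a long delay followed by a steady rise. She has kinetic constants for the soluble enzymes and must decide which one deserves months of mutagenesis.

A step can look slow because its enzyme is poorly placed to receive an intermediate. Tagged oligomers bridge platelets almost on contact, and the neighbors they acquire are thought to persist. Blending the proteins first gives up control over this process. As a working rule, flux is highest when enzymes join in reaction order, intermediate when they join together, and lowest when they join backward. The structural explanation is unproven and not every laboratory sees a benefit, so test the rule before picking a target.

First, add the phosphorylase to platelets in buffer, mix gently, and wait 10 minutes. Do the same with the mutase and then the dehydrogenase.

Second, build a parallel sample by alternating thirds of the platelets with the three enzymes, particles first, at 10-minute intervals. Replenishing the surface helps with quantum dots, although its value with platelets is unsettled.

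Third, include blended and particle-free samples containing equal enzyme concentrations. After a common final incubation, supply maltose, phosphate and cofactors. Read triplicates without agitation and adopt the fastest assembly.

Fourth, vary the platelets while holding the enzymes constant. Bracket 1.25 nM, since flux can decline at higher levels, possibly through precipitation.

Fifth, remeasure the kinetic constants on platelets, because binding accelerates some enzymes. Extrapolate the linear part of the cascade trace to the time axis and compare that lag with τ = Σ Km,j/(Vj − v0). Here v0 is the phosphorylase rate, and Km,j and Vj are each later enzyme's Michaelis constant and maximum rate. Every Vj must exceed v0. A lag shorter than τ supports channeling.

Finally, simulate the cascade with those constants and rebalance the ratios. The enzyme whose improvement then raises predicted flux most is the candidate for mutagenesis.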